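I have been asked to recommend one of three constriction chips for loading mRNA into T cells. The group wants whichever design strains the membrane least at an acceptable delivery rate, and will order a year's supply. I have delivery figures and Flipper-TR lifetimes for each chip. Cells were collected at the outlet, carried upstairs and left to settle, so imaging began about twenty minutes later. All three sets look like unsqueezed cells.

Calling all three chips gentle would mistake possible recovery for absence of strain. I need a rerun, staining the cells alive and collecting them straight into paraformaldehyde, 4% final, for 15 minutes. Lifetime differences can survive this, with stretched membranes still reading higher. Unsqueezed cells and an isotonic/hypoosmotic pair get identical fixation, the shocked cells while swollen. Unless those read above their isotonic partners, a flat result tells me nothing. That check matters because support comes from one cell line. Only then will I compare the chips by relative shift.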